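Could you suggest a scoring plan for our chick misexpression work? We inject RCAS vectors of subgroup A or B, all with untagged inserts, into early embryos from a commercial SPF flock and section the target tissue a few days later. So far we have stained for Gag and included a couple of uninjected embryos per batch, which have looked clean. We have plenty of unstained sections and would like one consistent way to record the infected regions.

Chick embryos often make Gag without ever meeting your virus. It comes from endogenous proviruses, which SPF certification does not exclude, and its patches can pass for infected clones. Expression differs within a flock, so your clean pairs say little about the injected embryos.

Record infection by envelope instead, since those loci are subgroup E.

1. Match each vector to a chicken antiserum specific for A or B. If you cannot get one, use an in situ probe against that subgroup's distinctive gp85 regions.
2. Incubate paraformaldehyde-fixed cryosections overnight at 4°C and detect with fluorescent anti-chicken IgY. Start anti-A at 1:5000, and establish the anti-B dilution yourself.
3. Validate both, as even anti-A has only anecdotal support. Use known infected tissue, a secondary-only slide and, ideally, uninjected Gag-positive tissue, which should be envelope-negative.
4. Score envelope-positive regions, and verify insert expression separately.

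Rates of endogenous staining outside White Leghorn heads are unknown. To gauge yours, stain every fifth section from about eight uninjected embryos for Gag, repeating as flocks turn over every 30–40 weeks.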